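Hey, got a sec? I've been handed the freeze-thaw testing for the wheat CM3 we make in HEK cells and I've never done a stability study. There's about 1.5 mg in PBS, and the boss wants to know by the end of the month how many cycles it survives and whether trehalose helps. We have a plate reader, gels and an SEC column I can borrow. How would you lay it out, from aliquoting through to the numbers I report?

I'd compare PBS with and without 5% (w/v) trehalose at 0, 1, 3, 5 and 10 cycles, using SEC as the main readout. Triplicate 80 µL aliquots at 0.5 mg/mL make 30 tubes and use 1.2 mg, leaving some for trial runs. Match the concentration in both arms, use low-binding tubes, and note any previous freezing.

For each cycle, freeze at −80 °C for at least two hours, thaw at room temperature just until clear, and mix gently. Stagger the starts so everything finishes together, keeping waiting tubes and zero-cycle controls at 4 °C. Allow two weeks, including analysis.

Spin each sample at 15,000 g for 10 minutes, measure supernatant A280 against its own buffer, and inject equal volumes onto a Superdex 75 or similar. Run reducing and nonreducing gels for clipping and disulfide-linked aggregates.

For activity, try α-glucosidase, since even fresh HEK-made CM3 may inhibit neither amylase nor trypsin. Preincubate CM3 dilutions with yeast enzyme at pH 6.8, add p-nitrophenyl-α-D-glucopyranoside and follow A405. This assay isn't well established for CM3, so confirm dose-dependent inhibition before freezing anything, with acarbose and mock purification controls. Match trehalose across wells, as it can interfere.

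Report soluble recovery, percent main peak and main peak area relative to controls, as mean and SD, plus activity remaining as 100 × IC50(control) / IC50(cycled) if the assay works. Area matters because precipitated protein never reaches the column. Agree on a pass mark beforehand, such as 90% recovery and under two percentage points more aggregate, then give the last passing cycle for each buffer. If both pass throughout, report "at least ten cycles, with no detectable trehalose benefit."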